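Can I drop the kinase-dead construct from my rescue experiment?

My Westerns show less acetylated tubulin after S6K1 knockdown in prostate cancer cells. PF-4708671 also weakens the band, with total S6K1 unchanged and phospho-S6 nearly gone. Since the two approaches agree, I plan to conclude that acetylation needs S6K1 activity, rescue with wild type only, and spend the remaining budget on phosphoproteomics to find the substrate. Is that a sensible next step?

Matching blots like yours can arise in two ways. Acetylation may need catalysis, or it may need a form of S6K1 that both treatments remove. PF-4708671 blocks the enzyme but also drives up its Thr389 phosphorylation, which reportedly favors the nucleus. The working model has dephosphorylated, cytoplasmic S6K1 supporting acetylation, so the drug could imitate knockdown with no substrate involved. Notice that stress also inactivates S6K1, yet lowers Thr389 phosphorylation and generally raises acetylation.

Keep the construct, and do the following before paying for a substrate search.

1. Tabulate S6K1 abundance, activity, phosphorylation and location for each treatment. Your unchanged total band settles only the first.
2. Run several doses for about three hours and several times at about 10 µM. Include matched vehicle and a separate stress that suppresses mTORC1.
3. Probe each lysate for phospho-Thr389, total S6K1, phospho-S6, total S6, acetylated tubulin and α-tubulin.
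4. Calculate fold change as (acetylated/total tubulin with treatment) ÷ (acetylated/total tubulin with vehicle). Expect the drug to push this further below one with dose and time, although no standard magnitude exists.
5. Confirm that the drug lowers phospho-S6 while raising phospho-Thr389, and that stress lowers both. Phospho-S6 is your measure of inhibition.
6. Re-express wild-type, kinase-dead, non-phosphorylatable and phosphomimetic S6K1 in depleted cells, allowing for S6K2 compensation. This comparison matters most for your decision.
7. Fractionate cells to locate S6K1, and treat S6K1-deficient cells with the drug. A further fall there would suggest another target or residual protein.

If kinase-dead S6K1 rescues, a substrate search is hard to justify. If wild type rescues and equally expressed kinase-dead protein does not, the search becomes reasonable. Either outcome is possible, because the inhibitor evidence is narrow and neither relocation nor kinase independence has been established.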